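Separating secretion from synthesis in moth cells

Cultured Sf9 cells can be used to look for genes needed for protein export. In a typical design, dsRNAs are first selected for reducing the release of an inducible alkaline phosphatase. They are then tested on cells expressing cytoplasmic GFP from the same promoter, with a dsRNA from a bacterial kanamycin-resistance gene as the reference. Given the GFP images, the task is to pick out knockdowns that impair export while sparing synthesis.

Matching the reference demonstrates normal synthesis only if the reference is itself harmless. A bacterial sequence can silence a moth gene through a brief stretch of identity. Should that reduce GFP, knockdowns with a similar synthesis defect will be misclassified as export factors.

The decisive test adds two conditions: cells given no dsRNA, and cells given an independent control at the same dose. Choose the latter to have no 19-nucleotide match to the moth transcriptome on either strand. Induce all wells equally, and express each control's single-cell fluorescence as a fraction of the untreated value, using independent repeats for confidence intervals.

Fractions close to one support the original analysis. Similar reductions in both controls point to dsRNA exposure generally, and dose-matched controls remain appropriate. A reduction confined to the reference calls for replacing it and repeating both assays on the retained hits. Meanwhile, estimate true expression as (hit/reference) × (reference/untreated).

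Support for this concern is qualitative and comes from fly cells. Its size in Sf9 cells must be measured.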